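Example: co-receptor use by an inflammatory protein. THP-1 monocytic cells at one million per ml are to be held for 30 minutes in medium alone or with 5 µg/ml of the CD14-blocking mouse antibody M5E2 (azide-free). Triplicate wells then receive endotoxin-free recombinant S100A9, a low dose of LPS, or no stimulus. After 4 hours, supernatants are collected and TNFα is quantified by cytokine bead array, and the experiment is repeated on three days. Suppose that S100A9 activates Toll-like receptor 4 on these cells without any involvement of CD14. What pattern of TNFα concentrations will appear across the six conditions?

Let's put the amounts side by side. Antibody at 5 µg/ml is about 33 nM, or roughly twenty million molecules per cell. Even a generous hundred thousand CD14 molecules per cell gives us a two-hundredfold excess. Binding should be largely complete within 30 minutes, and with the antibody left in, newly surfaced CD14 stays covered for the four hours. Any soluble CD14 from serum is likely to be a few nanomolar at most, too little to exhaust it.

Does LPS get around the block? At high doses it can activate TLR4 with little help from CD14, but our low dose is where CD14 matters most. Undifferentiated THP-1 cells carry fairly little CD14, so the response may be modest. Still, four hours suits TNFα secretion, and a bead array detects roughly single to tens of pg/ml, so we should have room to see inhibition.

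Could the antibody suppress TNFα production generally? It would have to impair the cells or their shared signalling substantially within a few hours. We have no azide, the concentration is ordinary, and CD14 has no cytoplasmic signalling tail. The antibody can also bind Fc receptors, but soluble, unaggregated IgG is unlikely to shut down or provoke much TNFα release. An isotype control would check this, though we have little reason to expect it to alter the pattern.

So we expect both unstimulated conditions, with and without M5E2, to sit near baseline. LPS alone should raise TNFα clearly, while LPS with M5E2 should be much lower, possibly near baseline. S100A9 should raise TNFα to about the same level with or without M5E2. The relative heights of the unblocked LPS and S100A9 responses depend on dose, but only the LPS response should fall with CD14 blockade.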